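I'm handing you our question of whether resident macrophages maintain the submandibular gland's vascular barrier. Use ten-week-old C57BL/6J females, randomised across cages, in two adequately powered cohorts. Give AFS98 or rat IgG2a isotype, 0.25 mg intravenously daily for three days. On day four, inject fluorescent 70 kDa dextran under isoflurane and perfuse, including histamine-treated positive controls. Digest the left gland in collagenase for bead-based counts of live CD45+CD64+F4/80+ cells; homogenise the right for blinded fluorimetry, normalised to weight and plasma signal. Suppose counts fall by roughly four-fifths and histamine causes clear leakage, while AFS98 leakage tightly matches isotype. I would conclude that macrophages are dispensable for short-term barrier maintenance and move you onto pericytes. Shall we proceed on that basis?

Before moving on, I need to know whether we could have detected a leak and whether we removed the cells that might prevent one. Salivary capillaries are fenestrated, so background escape should be higher than in brain. Still, 70 kDa dextran is substantially retained, and the histamine response shows room to detect an increase. Perfusion and plasma normalisation address intravascular tracer and dosing differences, so I believe the tight match with isotype.

The depletion is harder to interpret. A whole-gland count represents vessel-associated macrophages only if they dominate the pool or respond like the rest. In the submandibular gland, much of the macrophage population lies closely against acini and ducts, while the interstitial cells around vessels are probably a minority. CD64 and F4/80 pool these groups, and digestion erases their positions. We could therefore lose four-fifths of the total while retaining many of the cells best placed to support the barrier.

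Would intravenous AFS98 remove those cells first? It should reach them readily, but access does not establish equal dependence on CSF1R over three days, and labs' results differ on whether brief treatment spares this gland's CD206+ subset. They may well be gone, yet these counts cannot tell me, and histamine tests only the leakage assay. Using opposite glands bothers me little because treatment is systemic, and receptor masking should not distort a gate that doesn't use CSF1R.

I would make one addition before switching to pericytes: image glands from a few identically treated mice on day four, staining for CD31, F4/80 and CD206, and count vessel-associated macrophages per vessel length against isotype. If they are largely gone, I would accept that macrophages are probably dispensable for short-term retention of this tracer. If they persist, the question remains open. I'm unsure whether they are spared, but fairly confident that the risk justifies this check.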